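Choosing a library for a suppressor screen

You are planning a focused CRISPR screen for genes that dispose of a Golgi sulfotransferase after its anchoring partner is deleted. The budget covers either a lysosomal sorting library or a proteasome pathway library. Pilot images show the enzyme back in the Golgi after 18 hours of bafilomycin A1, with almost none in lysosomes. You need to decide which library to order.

Most people would order the proteasome library, but prolonged bafilomycin can apparently trap lysosome-bound proteins in the Golgi. Establish the route before buying. Purify lysosomes from parental and knockout cells without bafilomycin, both untreated and after 24 hours with E64d, leupeptin and pepstatin A. These inhibitors preserve cargo that digestion would hide. Blot clean fractions for the enzyme and for fragments that microscopy overlooks, normalizing to LAMP1. Enrichment in knockout lysosomes under either condition favors the sorting library. Finding nothing does not establish proteasomal disposal.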